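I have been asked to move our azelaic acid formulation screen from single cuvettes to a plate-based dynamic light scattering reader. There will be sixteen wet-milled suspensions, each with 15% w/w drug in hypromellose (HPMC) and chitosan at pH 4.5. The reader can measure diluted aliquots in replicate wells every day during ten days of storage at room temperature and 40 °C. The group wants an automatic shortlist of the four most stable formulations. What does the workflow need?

A shortlist taken straight from the reader could put a suspension full of needles in first place. Concentrated azelaic acid in this vehicle can grow micron-sized crystals while Z-average and polydispersity remain respectable. The plate reader still reports mainly the prevailing nanoparticles, however many wells I fill. Batches below roughly 400 nm usually have needles as soon as they are milled, and warmth brings coarser ones into trouble too.

So I need a pass-or-reject column ahead of the sorting step. I'll redisperse each parent suspension and inspect a thin, undiluted film on a sealed slide at 200× and 500×, fresh and after ten days sealed at each temperature. Pictures of unmilled suspension and day-zero samples will help me tell new growth from leftovers. Needles longer than 2 µm mean rejection.

I'll also request continuously cooled milling with 0.45–0.55 mm polystyrene beads for 240 minutes at 4000 rpm. That prevents needles for ten days at room temperature, though some batches fail at 40 °C. Only batches that pass on the slides will be sorted by drift and redispersibility, even if fewer than four remain.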